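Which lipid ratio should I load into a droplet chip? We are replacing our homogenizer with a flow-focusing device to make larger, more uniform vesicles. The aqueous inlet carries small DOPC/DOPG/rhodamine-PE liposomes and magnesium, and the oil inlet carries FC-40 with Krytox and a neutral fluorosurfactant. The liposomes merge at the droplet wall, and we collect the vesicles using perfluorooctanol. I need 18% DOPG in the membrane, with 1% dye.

Most people would load 81:18:1 and tune the flows until the vesicles look uniform. Uniform size tells you nothing about lipid ratio, though, and your chip uses the same selective fusion and release chemistry as the homogenizer. In homogenized emulsions, expect DOPG to be kept about three times as well as DOPC or rhodamine-PE. That would turn 18% into around 40% and make the zeta potential more negative.

The factor is not established for your chip, so calibrate it. Settle the flows and surfactant levels first, then collect some inlet suspension and some released vesicles. Measure both by LC-MS with internal standards. For every lipid, divide the released signal by the inlet signal and scale the results so that DOPG equals 1. Divide your desired percentages by these retentions, then rescale them to total 100.

While waiting for data, try 6.8% DOPG, 92.1% DOPC and 1.1% dye, flanked by 5% and 10% DOPG. Count the vesicles, since lowering DOPG may reduce yield. Confirm the chosen product by LC-MS, and repeat the calibration if you change droplet size.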